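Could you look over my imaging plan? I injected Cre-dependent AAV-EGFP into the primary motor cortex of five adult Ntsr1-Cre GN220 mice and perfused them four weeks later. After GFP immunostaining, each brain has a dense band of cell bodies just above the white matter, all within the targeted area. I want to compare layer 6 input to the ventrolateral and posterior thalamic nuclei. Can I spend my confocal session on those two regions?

Yes, go ahead. This line's identity becomes a concern in medial prefrontal cortex, where labs get mixed results. There it can label either layer 5a cells projecting to the accumbens or mainly layer 6 cells, so anyone injecting there should check the founder line, the layers and both targets. Your injections are in primary motor cortex, where Ntsr1-Cre labels layer 6 corticothalamic neurons, and your deep band of cells fits that pattern.

1. Photograph each injection site and record its extent as you normally would.
2. Outline the two thalamic nuclei against an atlas, using matched levels across mice.
3. Sample fields systematically within each outline, keeping the objective, stack depth and acquisition settings constant.
4. Trace the stained axons and divide their total length by the imaged volume.
5. Divide ventrolateral density by posterior density within each mouse, which reduces the influence of injection size.

Summarize those ratios with the mouse as your unit of analysis. You can describe them as layer 6 corticothalamic input without adding an accumbens survey.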